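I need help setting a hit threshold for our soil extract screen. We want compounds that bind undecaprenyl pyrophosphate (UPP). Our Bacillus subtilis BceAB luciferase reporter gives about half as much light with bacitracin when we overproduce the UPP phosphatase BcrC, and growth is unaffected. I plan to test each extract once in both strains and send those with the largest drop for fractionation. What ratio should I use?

Ranking by signal loss is the customary route, but it could send the wrong extracts for fractionation. Excess BcrC can roughly halve output in normally growing cells and also dampens responses to lipid II binders. No cutoff fixes that.

Validate a screen based on sensitivity first. Add a bcrC deletion, which should accumulate UPP, and its complemented strain. Run subinhibitory dilution series of bacitracin and mersacidin, including zero, and read luminescence per OD at about 30 minutes. Test nisin on a PsdAB reporter in the same backgrounds.

After comparing raw plateaus, normalize each curve to its own range and fit y = 100/(1 + (EC50/dose)^h), where EC50 is the half-maximal dose and h the steepness. Use an F test to compare common and separate EC50s. Proceed if the deletion lowers the bacitracin EC50 while sparing the controls. Then titrate active extracts and rank them by parent EC50 divided by deletion EC50, setting your threshold above the control drugs' scatter.

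Not every lab sees this separation, so confirm it before committing your library. Hits will still need a binding assay.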